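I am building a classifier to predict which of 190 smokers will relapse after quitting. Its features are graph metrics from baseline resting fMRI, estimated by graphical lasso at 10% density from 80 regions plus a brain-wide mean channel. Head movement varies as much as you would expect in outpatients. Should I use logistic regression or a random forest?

Features like these come from signals that head movement disturbs across the brain, so either classifier could learn who fidgets. Graphical lasso stays motion-sensitive at roughly 5–25% density, and your mean channel offers essentially no protection. Regressing it out beforehand does help. Fit region = a + b·mean + residual, then rebuild the graphs from the residuals at matched density. Evidence is limited and regression can distort group differences, so keep both feature sets and compare their correlations with mean framewise displacement. Then start with regularized logistic regression, checking that it beats a motion-only model on held-out smokers.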